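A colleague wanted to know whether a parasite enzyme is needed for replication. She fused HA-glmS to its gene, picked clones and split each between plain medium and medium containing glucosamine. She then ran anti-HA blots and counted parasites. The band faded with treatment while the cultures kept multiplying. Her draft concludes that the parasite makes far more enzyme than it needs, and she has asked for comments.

The blots show that the switch responds. The conclusion, however, requires a comparison with the unmodified parent. Editing a locus can alter its output before any glucosamine is added, so a faded band may still represent a normal amount of enzyme. There is too little evidence to predict the frequency, size or direction of such shifts, and she should measure her own as follows.

1. Culture the parent and independent tagged clones, each with and without glucosamine, in at least three biological replicates. Harvest at the same developmental stage, since editing can alter cycle length.

2. Quantify the enzyme in all four arms with an antibody to the native protein or by targeted mass spectrometry. This matters most, as the parent is invisible to anti-HA. Failing that, use efficiency-corrected RT-qPCR within the unaltered coding region and describe RNA as a proxy.

3. Normalise to a loading control or reference gene. Calculate the baseline B as untreated tagged over untreated parent, the remaining fraction r as treated tagged over untreated tagged, and the residual W as B × r. Give each with its uncertainty. Depletion from wild type is 100 × (1 − W) percent. If B were 3 and r were 0.3, an apparent 70% loss would be only 10% below wild type.

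4. Confirm that glucosamine affects neither expression nor growth in the parent, and that anti-HA and the native assay agree on r.

5. Follow growth in every arm, preferably for three cycles or more, because it can respond later than expression.

6. Read growth against those ratios. With B near one, her original comparison stands. With high B, poor growth that improves on treatment suggests overexpression. With W near one, she needs stronger depletion or conditional deletion. Even normal growth at low W would not prove the enzyme dispensable.

If she cannot measure the parent, she should report the drop relative to untreated clones and remove the claim about how much enzyme is needed.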